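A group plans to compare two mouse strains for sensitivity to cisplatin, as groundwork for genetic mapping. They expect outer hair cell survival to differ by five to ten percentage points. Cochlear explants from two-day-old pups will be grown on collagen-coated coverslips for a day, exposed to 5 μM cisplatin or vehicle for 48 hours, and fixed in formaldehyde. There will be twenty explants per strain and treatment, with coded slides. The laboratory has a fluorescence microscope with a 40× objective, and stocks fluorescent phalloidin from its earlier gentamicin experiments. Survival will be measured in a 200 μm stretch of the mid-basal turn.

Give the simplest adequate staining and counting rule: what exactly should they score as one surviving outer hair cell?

A 200 μm stretch holds roughly 75 outer hair cells, so the expected strain difference is only four to eight cells per explant. Twenty explants and coded slides help with noise and observer bias, but neither corrects a rule that systematically mistakes dead cells for living ones.

Phalloidin is already available and shows bundles, cuticular plates and supporting-cell scars. It works well when a dying hair cell is promptly removed and its neighbours close the gap, as is generally expected with gentamicin. Cisplatin can also injure the supporting cells that do this work.

At a much lower dose, few hair cells would die and clearance should keep pace. At a much higher one, clearance could stall, leaving apical structures in place so that apparent survival levels off or even rises. Time matters similarly, since disappearance lags behind death. I expect 5 μM for 48 hours to give partial injury with some deaths still in progress, and I cannot assume both strains clear corpses equally fast. A few retained remnants could match the whole effect. Living cells with damaged bundles would cause the opposite error.

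The rule therefore needs the nucleus. Adding DAPI to phalloidin is cheap, but matching an apical plate to its nucleus above the Deiters' cells is unreliable in disordered tissue. Myosin VIIa fills the cell body and makes that link, although it can persist in corpses and is insufficient alone. TUNEL would add work for little gain, and focusing through at 40× should be adequate without a confocal microscope.

I would stain for myosin VIIa with DAPI, and score one survivor for each continuous myosin-positive cell body in the outer hair cell rows that encloses one intact nucleus, neither condensed nor fragmented, regardless of its bundle. Counts should be expressed against the same strain's vehicle mean. As one precaution, they should fix the nuclear criteria with reference images before scoring begins. I am fairly confident this is adequate, though it measures survival at fixation and will include some cells destined to die later.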